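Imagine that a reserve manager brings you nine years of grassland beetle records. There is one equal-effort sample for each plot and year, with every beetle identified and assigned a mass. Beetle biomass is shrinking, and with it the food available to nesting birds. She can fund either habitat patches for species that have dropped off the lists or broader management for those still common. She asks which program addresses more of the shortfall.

Before advising her, remember that even simultaneous samples show apparent species losses. To measure these, randomly divide every sample's beetles in two and partition the biomass difference into lost, gained and shared species. Plot that at zero years. Now add comparisons between years, using the very same halves. Shuffling years together would hide real decline in your reference point.

Which component falls furthest below its zero-year value? If it is shared species, broader management targets more of the shortfall. If it is losses, investigate the missing species, which may survive unseen.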